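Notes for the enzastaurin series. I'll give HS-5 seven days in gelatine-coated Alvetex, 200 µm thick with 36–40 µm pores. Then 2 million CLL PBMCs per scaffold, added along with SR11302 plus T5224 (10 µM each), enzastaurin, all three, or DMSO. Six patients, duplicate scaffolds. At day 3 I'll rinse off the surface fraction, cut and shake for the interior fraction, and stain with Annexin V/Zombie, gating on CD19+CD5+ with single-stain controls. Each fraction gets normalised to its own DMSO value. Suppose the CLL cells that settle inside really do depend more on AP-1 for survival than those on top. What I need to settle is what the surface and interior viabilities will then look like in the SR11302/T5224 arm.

The obvious expectation is that SR11302/T5224 will lower viability further in the interior fraction than in the surface fraction, each relative to its own DMSO control. Interior cells may survive better at baseline because of stromal contact, but the separate normalisation accounts for that.

What could undo this is poor drug access. If the interior saw much less inhibitor, its cells could look resistant despite depending more on AP-1. That would require a concentration gradient lasting for a good part of the three days. The scaffold is only 200 µm thick and highly porous, and a small molecule diffuses that far in water in roughly a minute. Even if stroma, gelatine and reversible binding slowed it a hundredfold, equilibration would take only a couple of hours. The inhibitors also go in with the PBMCs, so the CLL cells are exposed before they settle. Any binding to serum proteins reduces the free concentration for both fractions. Access is therefore very unlikely to hide the difference.

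So the expectation holds. Among CD19+CD5+ cells, the Annexin V/Zombie double-negative percentage should fall to a smaller proportion of its DMSO value inside than on top. Raw interior viability could still be the higher of the two if it starts higher, so I'll average the duplicates and compare normalised values as six patient-matched pairs. The prediction is lower normalised viability in the interior, with the size of the gap varying between patients.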